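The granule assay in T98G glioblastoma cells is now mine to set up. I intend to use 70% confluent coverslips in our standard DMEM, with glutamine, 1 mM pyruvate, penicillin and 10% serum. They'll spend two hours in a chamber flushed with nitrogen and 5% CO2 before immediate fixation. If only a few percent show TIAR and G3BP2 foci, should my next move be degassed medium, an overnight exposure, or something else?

Both of those ideas push harder on the stimulus while keeping the same recipe around the cells. When part of a recipe counteracts the effect I'm after, a stronger push leaves the obstacle where it was, and I keep misreading a suppressed response as an inadequate dose.

Degassing would remove oxygen and leave all the pyruvate. Going overnight would turn this into a study of chronic hypoxia. I could lose weeks and come away believing that T98G needs extreme treatment.

The relevant fact is that sodium pyruvate can stop glioblastoma cells making hypoxic granules, although nobody has pinned down how. In its absence, an hour or two can suffice for a majority. That rests on few lines, so I'll test it in mine before escalating anything.

I'll order high-glucose DMEM with glutamine and no pyruvate, add the usual serum, and rinse the cells into it an hour before gassing. After removing half the volume, I'll flush for ten minutes, repeat the flush at one hour, and fix at two. The old medium and the new one supplemented with 1 mM pyruvate will go in the same chamber, with duplicates of all three in air. If only the pyruvate-free hypoxic cells respond clearly, the switch becomes part of our protocol.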